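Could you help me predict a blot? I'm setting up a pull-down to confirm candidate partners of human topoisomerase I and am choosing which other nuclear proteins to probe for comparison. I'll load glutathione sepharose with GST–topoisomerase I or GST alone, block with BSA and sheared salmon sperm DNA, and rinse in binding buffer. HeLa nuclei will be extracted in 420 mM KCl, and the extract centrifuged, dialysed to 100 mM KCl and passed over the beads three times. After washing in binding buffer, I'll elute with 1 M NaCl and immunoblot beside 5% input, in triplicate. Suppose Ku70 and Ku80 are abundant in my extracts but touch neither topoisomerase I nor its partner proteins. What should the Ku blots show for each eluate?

I start from what a band means here: Ku stayed on the beads at 100 mM KCl and came off in 1 M NaCl. Protein contact is one way to do that, but Ku also binds double-stranded DNA ends with roughly nanomolar affinity or better, regardless of sequence. So I need to ask whether either resin carries DNA.

Residual HeLa DNA could provide a bridge, although extraction at 420 mM KCl and centrifugation should leave most chromatin behind. The much larger source is the block. Topoisomerase I binds duplex DNA, so it will capture sheared salmon sperm DNA, and a rinse in binding buffer is unlikely to strip it. GST alone should retain very little. The bait beads therefore meet the extract already carrying Ku's preferred ligand, while the control beads do not.

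Would there be enough to see? As a rough estimate, just 100 ng of retained 500 bp fragments provides 0.6 pmol of ends, enough for about 90 ng of Ku at one heterodimer per end. Even partial occupancy would be readily detectable. Three passes at low salt favour loading, and 1 M NaCl will disrupt the noncovalent DNA contacts and release Ku. Triplicates would simply reproduce this.

I therefore expect clear Ku70 and Ku80 bands in the GST–topoisomerase I eluate, little or none in the GST eluate, and strong bands in the input. It would look like a specific interaction despite there being no protein contact, so Ku is a misleading negative control as the protocol stands. I would block with BSA alone and compare pull-downs with and without Benzonase plus magnesium, or with about 50 µg/mL ethidium bromide throughout binding and washing. Ku should then disappear or fall sharply, making it a useful indicator of DNA bridging, while partners held by protein contacts should persist.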